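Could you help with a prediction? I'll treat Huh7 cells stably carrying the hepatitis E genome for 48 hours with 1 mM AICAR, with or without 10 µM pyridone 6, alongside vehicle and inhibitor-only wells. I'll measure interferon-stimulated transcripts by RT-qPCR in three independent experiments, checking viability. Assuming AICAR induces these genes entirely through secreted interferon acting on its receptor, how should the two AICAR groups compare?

AICAR alone should raise the interferon-stimulated transcripts, while AICAR plus pyridone 6 should leave them at or near the inhibitor-only level. In other words, the induction should be essentially abolished.

Interferon receptors have no kinase activity of their own. Type I and III receptors rely on JAK1 and TYK2, and the type II receptor on JAK1 and JAK2, to phosphorylate the STATs that switch these genes on. Pyridone 6 inhibits all of these kinases, so it does not matter which interferon the cells secrete. They may go on making it, but they will be unable to respond.

An incomplete block could make the induction look independent of this pathway, so it is reasonable to ask whether the dose is enough. Pyridone 6 enters cells readily, inhibits the purified JAKs at roughly 1 to 15 nM, and typically suppresses cellular signalling at a few hundred nanomolar to about 1 µM. Your 10 µM is roughly ten times the top of that range, leaving room for some loss over 48 hours. There is no particular reason for Huh7 cells to escape it, so I would not expect inhibitor failure here.

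The inhibitor-only wells may fall somewhat below vehicle if the viral genome sustains a little basal interferon signalling. Compare each AICAR group with its matching control, and you should see a clear fold induction without pyridone 6 and a ratio close to one with it.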